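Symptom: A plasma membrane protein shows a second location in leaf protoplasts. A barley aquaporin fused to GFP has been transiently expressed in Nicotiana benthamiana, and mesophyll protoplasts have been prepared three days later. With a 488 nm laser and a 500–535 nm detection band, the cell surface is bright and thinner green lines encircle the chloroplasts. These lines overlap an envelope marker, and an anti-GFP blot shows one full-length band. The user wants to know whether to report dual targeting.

Measure the green-channel fluorescence lifetime of the lines before assigning them to any membrane. Compare it with the labeled plasma membrane and the chloroplast interior in the same cells. GFP typically gives 2–3 ns and chloroplast autofluorescence usually less, but rely on your own references. If lifetime hardware is unavailable, collect emission spectra and unmix them using GFP and unlabeled chloroplasts as standards.

This matters because chloroplasts can produce a green rim themselves, even though chlorophyll's emission peaks in the red. Higher resolution does not remove it, and neither the marker nor the blot identifies the source of the light. Complete the diagnosis as follows.

1. Image protoplasts without GFP at identical laser power, gain and display settings. Any rims they show are background.
2. Scan excitation and emission wavelengths for the best ratio of GFP to chloroplast signal, then image again. Try 482 nm excitation with detection at 525–542 nm first, and adjust for your instrument.
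3. Confirm that the plasma membrane is still bright. Treat a rim as autofluorescence if it vanishes while that reference remains, or if it lacks GFP's lifetime.
4. If the rim proves to be GFP, use markers or immunogold labeling to separate the envelope from nearby membranes and cytosol. Give envelope proteomics little weight, since plasma and vacuolar membranes can contaminate those fractions.

In the meantime, report plasma membrane localization and describe the rims as possible autofluorescence. Do not infer transport across the envelope, which would need functional tests even if the location were confirmed.

Support for this artifact is qualitative and covers few proteins, and it is firmer for lifetime imaging than for any particular wavelength setting. Use the unlabeled cells to measure its brightness on your microscope. Some proteins really do occupy the envelope, and a negative image cannot rule out a small amount there.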